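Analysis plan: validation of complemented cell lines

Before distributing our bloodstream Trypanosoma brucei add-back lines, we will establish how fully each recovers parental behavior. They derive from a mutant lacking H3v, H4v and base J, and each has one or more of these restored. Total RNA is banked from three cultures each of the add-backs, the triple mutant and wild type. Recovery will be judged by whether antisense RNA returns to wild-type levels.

The conventional choice would be a single library type, but that could pass a partly rescued line. Poly(A) selection barely detects the broad antisense increase of up to about twofold caused by missing H4v. Ribosomal RNA depletion detects it but misses J-dependent termination-site peaks, probably because its baseline antisense is 10–100 times higher.

Every sample will therefore supply two stranded libraries, one oligo(dT)-selected and one rRNA-depleted and random-primed.

Reads will be tallied by strand in 5 kb windows at 1 kb intervals and expressed per million mapped reads. We will avoid normalizing to total antisense, which would conceal a uniform residual defect. Each line will be divided by wild type from the same preparation, and the ratios plotted against transcription unit boundaries.

A line will pass only if both preparations show neither local peaks nor unit-wide elevation beyond replicate variation, with sense coverage unchanged. The triple mutant must show elevated antisense in both, confirming sensitivity in our hands. Conclusions will specify the RNA fraction and apply only to steady-state RNA.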